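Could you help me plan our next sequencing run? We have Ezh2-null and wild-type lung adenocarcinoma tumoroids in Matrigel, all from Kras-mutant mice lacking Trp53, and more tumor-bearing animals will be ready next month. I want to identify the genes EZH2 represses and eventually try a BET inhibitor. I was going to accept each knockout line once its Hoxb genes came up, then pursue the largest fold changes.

Please change that acceptance rule, because it would probably reject good lines. In this cancer model, Hox induction is a monolayer response that is absent from tumoroids and tumors. Null tumoroids lose most H3K27me3 peaks but preserve a set at master-regulator promoters, Hox included. Slower division might allow EZH1 to maintain them, although that is unproven.

1. Write down predictions appropriate to 3D culture. Hox should be off in both genotypes, while lung-lineage genes change, with Foxp2 likely to increase.

2. Accept lines on loss of EZH2 protein and reduced global H3K27me3.

3. Sequence freshly sorted cells from next month's tumors and matched monolayers alongside the tumoroids, and measure S-phase fractions. Estimate the genotype effect separately for each system. Signatures can move in opposite directions and vanish when pooled.

4. Read the raw Hox counts before filtering. Label silent genes unexpressed and disregard their ratios, since a few stray reads can produce a large fold change.

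5. Map H3K27me3 in tumoroids of both genotypes. Take genes with log fold change above 0.5 and FDR below 0.05 in both tumoroids and tumors, and keep those whose peaks disappear or shrink at least twofold. Expect a short list, as most expression changes will have no matching loss.

6. Reintroduce normal or catalytically inactive EZH2. Only the normal enzyme should turn a methylation-dependent candidate back down.

7. Try the BET inhibitor in tumoroids and grafts, because flat cultures may miss the greater sensitivity of null cells. Match exposure times so that duration does not confound the comparison.

The Hox evidence is limited to one mouse model, and medium may matter as well as geometry, so let your own counts and maps confirm it. Do not carry these predictions over to Eed or Suz12 knockouts or to EZH2 inhibitors, which can strip the mark more thoroughly.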